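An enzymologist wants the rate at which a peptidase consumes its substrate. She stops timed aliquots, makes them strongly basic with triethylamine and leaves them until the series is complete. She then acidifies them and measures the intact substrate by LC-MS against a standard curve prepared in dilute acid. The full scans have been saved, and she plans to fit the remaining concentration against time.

Begin with what reaches the detector. Let S be the substrate left by the enzyme. Triethylamine, however fresh or well distilled, can supply acetaldehyde, which converts a fraction f of that substrate into an N-terminal Schiff base. The mass change is aldehyde minus water: 44.026 − 18.011, or about 26.02 Da. The same subtraction gives 12.00 Da for trimethylamine's formaldehyde and 40.03 Da for tripropylamine's propionaldehyde.

The expected mass therefore reports S(1 − f), and a direct fit credits the missing material to the enzyme. Because aliquots wait for different times, f may vary and distort the slope. Aldehyde concentration alone cannot predict f, so the practical solution is to drive it toward zero.

She should add n-propylamine to the base solution at 0.07–0.09 mole per mole of triethylamine and wait 20 minutes at room temperature before use, letting it scavenge the aldehyde.

Yields are poorly known and may be slight in dilute base. Before fitting, she should extract m/z + 26.016/z from enzyme-free substrate given untreated, pretreated or no base. Only the untreated base should produce that signal.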